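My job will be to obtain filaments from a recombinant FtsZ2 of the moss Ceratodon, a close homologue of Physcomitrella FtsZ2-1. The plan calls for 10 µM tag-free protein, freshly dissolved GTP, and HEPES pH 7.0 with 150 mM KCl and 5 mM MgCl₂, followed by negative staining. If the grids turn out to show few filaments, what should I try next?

Stale nucleotide would be anyone's first guess, but mine will be fresh. I'm less sure about relying on a family's customary buffer for a member whose solubility I don't know. Proteins that do the same job can need quite different solutions, and one that has already clumped has little left to polymerise. If that happened here, I might write off a sound construct as inactive.

I have a specific reason to suspect it. Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate at neutral pH and with extra KCl, but assemble with GTP at pH 10. Since the cause is unknown, I can't assume that another moss shares the trait, so I'll test before reaching for more salt.

I'll exchange small aliquots into the planned buffer and into the Physcomitrella one: 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with no sodium. Then I'll spin both without GTP and measure the supernatants. If my suspicion is right, more should remain at pH 10. In that case I'll purify again at pH 9.5 from lysis onward, and make grids in the pH 10 buffer with and without 5 mM GTP.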